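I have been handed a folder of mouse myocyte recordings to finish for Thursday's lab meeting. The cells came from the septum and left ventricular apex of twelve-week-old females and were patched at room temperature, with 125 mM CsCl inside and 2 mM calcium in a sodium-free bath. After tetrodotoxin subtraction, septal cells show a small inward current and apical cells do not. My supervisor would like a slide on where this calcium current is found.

It is tempting to label the apex negative, but these files cannot support that. Some pipette Cs⁺ leaves through the very channels that admit Ca²⁺, and tetrodotoxin shuts off both movements. I am looking at a net current. In mouse apex, the outward part can cover the inward part completely, and my septal values will be too low as well.

Both regions need repeating with a cation that stays inside. My new internal will be 150 mM N-methyl-D-glucamine, 4 mM Mg-ATP and 5 mM EGTA, taken to pH 7.3 with HCl, with no Cs⁺, K⁺ or Na⁺ on either side of the membrane. After thorough dialysis, I'll run steps from −90 to −25 mV off a −100 mV hold, subtract the run in 10 µM toxin, and plot each cell's current density against voltage.

I expect a smaller inward current at the apex, though the evidence is slim enough that I want to see it myself. Thursday's slide will say that the apical Ca²⁺ current is still undetermined.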